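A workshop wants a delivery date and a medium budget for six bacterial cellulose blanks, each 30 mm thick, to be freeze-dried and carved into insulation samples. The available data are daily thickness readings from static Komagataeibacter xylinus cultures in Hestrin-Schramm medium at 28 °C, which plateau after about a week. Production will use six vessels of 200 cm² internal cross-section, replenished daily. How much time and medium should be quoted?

Cellulose forms mainly where medium meets air. A feed of V mL over A cm² adds a depth of 10V/A mm, so a 1 mm feed requires V = 0.1A, here 20 mL.

Daily growth adds up to one blank only while it continues on the same pellicle. A floating pellicle grows heavier, feeding submerges it, and growth restarts above. Usable thickness then stops at a few days' growth per sheet, however tall the stack becomes.

The first pellicle must therefore be held. Fix stainless steel mesh level at the initial meniscus, and begin feeding once cellulose has formed within it. Holding requires ingrowth, which rules out openings near 0.2 mm. Harvesting requires release, which costs more material at 2 mm. Choose about 1 mm.

Anchored growth runs slightly below 1 mm daily. Budgeting 0.8 mm gives 30/0.8, or about 38 feeding days, and 38 × 20 × 6 = 4,560 mL. Add the starting fills and time for establishment, washing and drying.

These values are approximate, so track thickness daily and cut one blank vertically to confirm that its layers are bonded.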